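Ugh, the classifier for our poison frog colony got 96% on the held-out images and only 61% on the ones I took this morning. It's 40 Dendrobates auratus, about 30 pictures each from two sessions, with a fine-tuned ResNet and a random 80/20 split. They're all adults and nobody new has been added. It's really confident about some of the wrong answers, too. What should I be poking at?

Poke at the split first. Random splitting puts near-duplicate pictures in both training and test sets, so 61% is probably closer to your real accuracy. Train on one session and test on the other. A similar collapse confirms the leak.

Then find what isn't carrying over between sessions.

- The network may recognise backgrounds, especially if frogs were photographed in their own tubs. Blank out the frogs in the old test images, and if accuracy stays well above chance (2.5%), retrain with backgrounds masked.
- Two sessions may cover too little variation in lighting and pose. Add three or four short ones on different days, repositioning frogs between shots. Augment with rotation and brightness changes, but turn off flips because the patterns are asymmetric.
- Today's processing or labels may differ, particularly if the cross-session test holds up. Run old test images through today's pipeline, checking resizing, normalisation, class order and evaluation mode.

Confident errors are normal for softmax outputs on unfamiliar images, so don't treat those scores as probabilities. Always keep a whole session aside for testing.

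If accuracy stays poor, try HotSpotter, which matches patterns without training. With only 40 adults, a printed sheet of dorsal photographs will also keep you going meanwhile.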